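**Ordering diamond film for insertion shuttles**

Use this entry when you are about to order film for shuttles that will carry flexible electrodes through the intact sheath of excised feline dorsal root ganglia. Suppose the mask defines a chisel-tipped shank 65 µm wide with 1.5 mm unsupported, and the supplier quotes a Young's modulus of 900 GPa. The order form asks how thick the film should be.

1. **Set the penetration force, F.** Measure it with a shank too stiff to buckle, so that the reading reflects puncture. For early planning, allow roughly 10–30 mN, with thicker shanks needing more. This example uses 25 mN.

2. **Treat the tip as free.** Put K = 2 in the buckling formula, P = π²EI/(KL)². This choice matters most, as it demands about eight times the stiffness of the customary pinned tip, K = 0.7. Thin shuttles with a severalfold pinned-tip margin often bow or break on these ganglia.

3. **Require P to be at least about 3F.** Shanks that meet this free-tip target enter reliably.

4. **Solve for thickness.** For width w and unsupported length L, substituting I = wt³/12 gives t = [48PL²/(π²Ew)]^(1/3). With P = 75 mN, that is just over 24 µm. A pinned tip would have suggested only 12 µm.

5. **Consider a rib if that is too bulky.** An 11 × 65 µm diamond plate with a rib 27.5 µm deep forms a T-section that penetrates reliably at this length.

6. **Round up on the order,** because stiffness varies with thickness cubed. For this flat shuttle, specify at least 25 µm.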